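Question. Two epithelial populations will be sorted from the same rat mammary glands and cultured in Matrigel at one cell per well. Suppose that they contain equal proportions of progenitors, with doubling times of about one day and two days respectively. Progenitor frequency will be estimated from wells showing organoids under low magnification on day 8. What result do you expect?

Model answer. Variation between animals cannot explain a gap, because both populations share their source. The score, however, demands something that a real progenitor may lack, namely a large clone. Rigid demands reject true but atypical cases. In maize, insisting that every fertile descendant carry a candidate fertility mutation can eliminate the right gene, because some carry new mutations instead.

Here the slower progenitors are at risk, reaching roughly 16 cells against 256. I expect their population to appear poorer in progenitors, as mouse luminal cells do by about twofold. The size of any error in rat cultures is unknown.

To check, dissociate and replate every well, including apparently empty ones, in a colony assay supporting both populations. Report the fraction of productive wells apart from colonies per clone. The fractions should be similar, with the difference appearing in output.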